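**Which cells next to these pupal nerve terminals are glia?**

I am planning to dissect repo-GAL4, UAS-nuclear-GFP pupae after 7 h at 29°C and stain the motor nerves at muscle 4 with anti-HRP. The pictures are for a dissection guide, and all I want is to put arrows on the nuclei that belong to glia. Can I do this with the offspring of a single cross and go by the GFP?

Yes, one cross will do.

There is a situation in which these conditions demand more. Pupae with repo-GAL4 alone keep half or more of their muscle 4 junctions at 7 h and 29°C. Anyone testing whether glia are required for dismantling therefore needs driver-only animals from the outset, or they will credit that arrest to their transgene.

You are only asking which cells are glia. A glial nucleus is still glial whether the neighboring junction comes apart on schedule, late or not at all, so an extra cross would not move any of your arrows.

Cross the driver to the reporter, pick white pupae carrying both, and age them as planned. Fix and stain with anti-HRP, adding DAPI so that you can see all the nuclei. Take confocal stacks along the nerve, and check individual slices to make sure that each GFP signal coincides with a nucleus, since projections can superimpose neighboring cells. Then mark the GFP-positive nuclei as glia and put the pictures in your guide.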